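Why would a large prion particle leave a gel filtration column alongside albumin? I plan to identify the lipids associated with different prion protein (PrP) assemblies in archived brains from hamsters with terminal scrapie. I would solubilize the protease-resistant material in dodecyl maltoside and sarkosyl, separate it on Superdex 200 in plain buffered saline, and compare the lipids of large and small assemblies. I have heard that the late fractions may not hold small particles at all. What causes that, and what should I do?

The particles stick to the column when the running buffer has no detergent. In at least one hamster strain, PrP then emerges near 66 kDa albumin even though most of it sediments faster than a 665 kDa standard. Micelles trailing through from the sample probably release it, although that explanation is less certain than the sticking itself. You could therefore end up comparing the lipids of two pools of large multimers.

The most important step is to measure size by sedimentation. Layer the column load and the late peak on separate 4–48% iodixanol gradients, matching each sample's density to the top of the gradient. Spin at 200,000 × g for 1 h at 4 °C, with 15–665 kDa standards. The result is a bound that depends on shape and density, and a minor small species could escape notice.

Also inject detergent alone at the sample's concentration. Micelles scatter strongly near albumin, so any scattering peak this blank reproduces cannot be credited to protein.

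Labs get differing results, so test your own material. Spin 300 μL each of load (still in detergent), late peak and buffer-matched thyroglobulin at 25,000 × g for 30 min. Assay the top half, bottom half and pellet. If both samples have more PrP in the pellet than in the top half while thyroglobulin stays up, discard the column's size estimate. Otherwise, record "size undetermined" until the gradients are done.

To reveal retention, repeat the run in your solubilization buffer, for example 45 mM dodecyl maltoside and 80 mM sarkosyl. This moves most PrP toward the void in one strain at least, but it does not make the calibration trustworthy. Resin pull-downs with and without detergent, and 300 kDa ultrafiltration, only add support.

For your lipid comparison, define the pools by gradient position, and call one small only if it sediments slowly.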